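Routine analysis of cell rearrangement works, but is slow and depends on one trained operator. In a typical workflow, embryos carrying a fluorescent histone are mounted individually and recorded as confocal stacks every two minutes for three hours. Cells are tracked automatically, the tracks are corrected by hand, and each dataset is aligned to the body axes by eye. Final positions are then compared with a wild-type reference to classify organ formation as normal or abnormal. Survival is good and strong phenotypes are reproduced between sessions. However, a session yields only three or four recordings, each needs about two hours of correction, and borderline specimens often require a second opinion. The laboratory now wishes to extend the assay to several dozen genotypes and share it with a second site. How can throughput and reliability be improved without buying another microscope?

I would replace routine tracking with a staged endpoint assay, since the classification uses only final positions. Reserve movies for genotypes where you need to know how a defect arises.

1. Validate the shortcut on existing recordings. Have someone score only the final stacks, blind, and compare with the tracked results. If cells cannot be identified without their history, add a tissue-specific nuclear or membrane marker, or keep a short final movie.
2. Mount embryos in groups. Start with 20 to 30 from a timed collection, held at a fixed temperature, and take one stack of each. Select by morphological stage so that slow development is not mistaken for abnormal positioning.
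3. Replace alignment by eye with a script using three or four defined landmarks. Clicking landmarks is quick, teachable and leaves a record.
4. Measure an angle or displacement instead of making a yes or no call. Set the normal range from stage-matched controls, and fix thresholds and exclusion rules beforehand, which should remove most second opinions.
5. Include wild type in every session and a known mutant regularly. About 20 to 30 embryos per genotype across at least two days is a reasonable first screen, although subtle or rare defects will need more.
6. Give the second site the same strains, protocol and versioned script, plus about 30 coded stacks including borderline cases. Compare measurements on those first, then on independently imaged embryos, to separate scoring differences from acquisition differences. Check voxel calibration, temperature and image handedness at both sites.

Where trajectories are essential, record several embryos per field or use multiposition acquisition if the stage is motorised. At 15 seconds per stack including travel, six positions fit comfortably within two minutes. Correct only the cells of interest, or the extra movies will just lengthen the backlog.

Pilot this with wild type, one strong mutant and one weak mutant. The weak one will show whether the faster assay sacrifices sensitivity you need. If the assay covers anterior gut rotation in C. elegans, score membrane-labelled cell boundaries against the dorsal and ventral midlines from the first screen onwards. Nuclei there can reach normal positions in rings that never rotated, so histone alone can pass mutants as normal.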